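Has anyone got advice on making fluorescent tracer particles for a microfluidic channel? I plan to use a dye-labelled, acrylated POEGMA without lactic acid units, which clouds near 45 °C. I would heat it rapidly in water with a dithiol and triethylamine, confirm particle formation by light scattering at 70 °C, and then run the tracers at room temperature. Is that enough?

Start by dripping your reagents from THF into hot water. For lightly acrylated POEGMA with oligo(lactic acid) side chains, this gives particles that withstand cooling, whereas aqueous heating gives similar-sized ones that redissolve. Your composition may behave differently.

Dissolve 0.5 mg polymer, 97 µL of 2,2′-(ethylenedioxy)diethanethiol solution (0.97 g/L in THF) and catalytic triethylamine in 1 mL THF. Drip into 3 mL of rapidly stirred, salt-free water at 70 °C, and hold for two hours, vented in a hood. Use the tracers if they swell at 25 °C and contract on rewarming while a dithiol-free preparation dissolves.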